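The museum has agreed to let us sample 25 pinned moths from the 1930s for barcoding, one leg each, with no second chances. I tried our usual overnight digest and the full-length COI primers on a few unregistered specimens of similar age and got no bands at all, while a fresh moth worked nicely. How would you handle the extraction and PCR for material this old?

I'd switch to short amplicons, because the DNA is probably mostly in fragments under 150 bp, far too short for the full barcode. Prove the whole method on the unregistered moths before touching the 25.

Work away from modern moths and PCR products, with bleached tools and extraction blanks. Digest each leg overnight at 56 °C in about 100 to 200 µl of proteinase K buffer, leaving it intact if the museum wants it back. Purify with a silica method designed for short fragments, such as an ancient DNA protocol with MinElute columns, since standard kits lose much of this material. Elute twice in 20 µl into low-binding tubes, and freeze half as insurance.

Use published Lepidoptera primers for overlapping products of about 100 to 150 bp, with 2 µl of extract, BSA, hot-start Taq and 40 to 45 cycles. Avoid proofreading enzymes that stall at uracil. Multiplexing alternate fragments in two reactions saves extract. Amplify everything twice, because damage causes false C to T and G to A changes, and check that overlaps agree.

If even the shortest products fail in your trial, send the extracts for single-stranded library preparation and shallow Illumina sequencing. That handles fragments too short for PCR and often recovers much of the mitogenome, so with only 25 irreplaceable legs I'd choose it outright if the budget allows.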